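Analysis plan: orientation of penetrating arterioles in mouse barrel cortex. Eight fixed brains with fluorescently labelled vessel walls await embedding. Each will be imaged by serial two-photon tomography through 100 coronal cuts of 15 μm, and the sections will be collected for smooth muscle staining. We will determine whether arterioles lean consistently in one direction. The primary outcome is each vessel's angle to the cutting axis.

The usual approach would be to stack the planes by stage coordinates and fit a line to each vessel. However, the stage does not record specimen movement or stitching offsets. A drift of 2 μm per cut would look smooth yet total 200 μm, creating nearly 8° of false lean. Tissue registration cannot distinguish this from real obliquity. We will therefore align on spheres, whose cross-sections have the same lateral centre at every depth.

1. We will surround each brain with embedding medium containing 90 μm fluorescent agarose beads, visible in both microscopes. We will aim for a few hundred per plane and require at least 20 for affine registration.
2. Beads will be segmented in stitched planes by U-Net and watershed. Radially symmetric fits will give each centre, its uncertainty σ and the radius. Poor fits and implausible sizes will be excluded.
3. Nearest neighbours will be matched between consecutive planes, retaining beads present in at least two physical sections. A subset will be reserved for validation.
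4. All offsets d will be estimated jointly by minimising Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²) over beads b shared by planes i and j. The first offset will be zero, and y will be treated likewise.
5. Offsets will be subtracted before measurement, giving a y–z tilt of arctan[(Δy − Δd_y)/Δz].
6. Stained sections will be identified and checked for flips by bead pattern, coarsely aligned, and mapped to the corrected volume by affine fits to bead centres.

Drift can reach a few hundred microns, mainly along one axis, but that estimate rests on one instrument, and the blade's role is unproven. We will plot offsets with their uncertainties against depth and compare any trend with the blade direction. A volume will be accepted only if its reserved beads show no systematic lean.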